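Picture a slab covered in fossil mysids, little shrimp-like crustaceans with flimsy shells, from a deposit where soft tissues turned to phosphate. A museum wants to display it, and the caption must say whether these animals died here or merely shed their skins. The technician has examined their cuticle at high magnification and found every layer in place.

Look for muscle, having established that these beds routinely preserve it in similar animals. Muscle means a carcass. A well-exposed body without it, checked against ultraviolet-excited spectra of local muscle and cuticle, indicates a moult. In prawns, losing only the carapace strengthens that verdict, given calm water and swift burial.

Those perfect layers don't earn even a "probably dead". That argument belongs to lobsters, and limited evidence shows that thin prawn moults can keep their finest inner laminae. For mysids, test both clues against specimens sorted by muscle. Layering alone leaves the question open.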